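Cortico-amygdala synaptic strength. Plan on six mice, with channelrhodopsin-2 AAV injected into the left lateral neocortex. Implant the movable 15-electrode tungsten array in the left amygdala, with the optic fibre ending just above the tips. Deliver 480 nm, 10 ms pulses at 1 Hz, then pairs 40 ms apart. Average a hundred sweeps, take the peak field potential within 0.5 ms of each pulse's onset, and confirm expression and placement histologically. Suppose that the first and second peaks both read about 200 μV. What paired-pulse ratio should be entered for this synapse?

Dividing 200 by 200 gives 1.0, but I first need to know what could produce a voltage within 0.5 ms of the light coming on. Channelrhodopsin has to open and depolarise the axons, a spike has to invade the terminals, and transmitter has to be released and open postsynaptic receptors. Even with direct terminal illumination, that takes roughly 1–3 ms, and the synaptic field peaks several milliseconds later. This window closes before transmission has begun.

What else would the electrodes register? The fibre shines directly onto tungsten tips, and illuminated metal in electrolyte generates a photoelectric voltage essentially immediately. It can readily reach hundreds of microvolts, enough to explain the entire reading. Because it is locked to the pulse, averaging a hundred sweeps preserves it. Channelrhodopsin current in the axons could contribute a little this early, but that is not synaptic either.

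If I imagine a mouse with no opsin at all, I would expect two identical flashes to give two nearly identical immediate deflections, just as described. Histology showing good expression and placement would not distinguish that from a response.

I would enter no paired-pulse ratio from these peaks, because the apparent 1.0 most likely measures the repeatability of a light artefact. I would re-examine the sweeps for a delayed component at roughly 3–15 ms, watching for a second artefact when the light switches off at 10 ms. Pulses of 1–2 ms and a fibre moved away from the tips would help separate the signals. I would then record the artefact in an opsin-free animal or post mortem, and confirm that the delayed component disappears with local glutamate receptor blockade while the immediate peak remains. The ratio to enter is the second response divided by the first for that verified synaptic component.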